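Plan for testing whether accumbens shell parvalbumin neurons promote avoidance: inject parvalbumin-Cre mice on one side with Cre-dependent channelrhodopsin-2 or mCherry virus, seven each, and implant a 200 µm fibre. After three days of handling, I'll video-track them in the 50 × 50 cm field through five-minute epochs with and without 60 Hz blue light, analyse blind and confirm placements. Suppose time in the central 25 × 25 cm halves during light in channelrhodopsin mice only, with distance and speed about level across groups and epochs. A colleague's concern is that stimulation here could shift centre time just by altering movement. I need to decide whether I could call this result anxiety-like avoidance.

Your colleague's concern is reasonable in principle, because the accumbens influences locomotion, and a mouse that slows down or stops near a wall will lose centre time without being any more anxious. To halve centre time that way, though, stimulation would need to produce a substantial change in activity. You have measured distance and speed, and both are about level across groups and epochs, so general slowing or hyperactivity does not explain the result. The mice are moving as much as before and doing it in a different place.

A subtler version is that stimulating one side could cause a turning bias, changing the route without changing its length. That would have to be pronounced to keep animals out of a zone covering a quarter of the floor. Strong rotation is more characteristic of dorsal striatal imbalance than of shell interneuron stimulation, so I think it unlikely, and you can check turning direction in the tracks you already have.

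Visible blue light, tissue heating and the tether could also affect exploration, as could time in the arena. The mCherry mice share those exposures and the same schedule, however, and their centre time does not fall, so these are not plausible explanations for an effect confined to the channelrhodopsin group.

Yes, you could call this anxiety-like avoidance, provided the group-by-light interaction supports the difference. I would write that unilateral 60 Hz stimulation of accumbens shell parvalbumin neurons produced anxiety-like centre avoidance in the open field without a detectable change in locomotion, and show distance and speed beside centre time to answer your colleague. That claim concerns what driving these cells can do. Whether their normal activity is required for avoidance is a separate question that would need inhibition.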